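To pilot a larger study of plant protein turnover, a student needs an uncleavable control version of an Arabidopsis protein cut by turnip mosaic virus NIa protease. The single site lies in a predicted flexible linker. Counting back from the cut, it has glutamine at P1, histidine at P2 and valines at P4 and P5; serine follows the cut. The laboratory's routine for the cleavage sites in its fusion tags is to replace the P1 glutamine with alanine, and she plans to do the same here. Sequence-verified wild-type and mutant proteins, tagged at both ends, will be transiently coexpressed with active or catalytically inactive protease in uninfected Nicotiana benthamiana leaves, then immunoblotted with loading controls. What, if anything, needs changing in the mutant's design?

I have a site reading V-V-x-H-Q, followed by the cut and then serine, where x is the unspecified P3 residue. This protease favours valine at P4, histidine at P2, glutamine at P1 and a small residue after the cut. Replacing glutamine with alanine should severely impair cleavage at that bond.

A substitution in a flexible linker is unlikely to disrupt folding. The leaves are uninfected, so no other viral proteases are present, and the inactive protease control will expose cutting by host enzymes. Tags at both ends will help distinguish cleavage from poor expression.

The control has to resist cutting anywhere, though, so I should read the mutant sequence afresh. It becomes V-V-x-H-A-S. With two adjacent valines, the protease could bind one residue earlier. The old P5 valine would then occupy P4, histidine would occupy P1, and the new alanine would sit immediately after the cut. That alignment keeps the preferred P4 residue and gains a favourable small residue at P1′, where the wild type would have offered a bulkier glutamine.

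Could histidine serve at P1? NIa has a 3C-like fold, with a pocket that recognises glutamine through hydrogen bonds. Histidine is similar in size and can partly mimic those contacts, so I can't count on its exclusion. The shifted site would probably be slower, but days of coexpression with abundant protease could give appreciable cleavage. The fragments would differ from the normal ones by only one residue and look identical on a blot. Success with fusion tags doesn't settle this, since those sites need not have the second valine.

I don't know that the shifted site would be cut, but the routine mutation could help create it, and removing it costs one more codon change in the same primer. Changing histidine to alanine takes away both the preferred P2 of the original site and the plausible P1 of the shifted one, and the linker should tolerate it.

I would have her replace both the P2 histidine and the P1 glutamine with alanine, giving V-V-x-A-A-S, and test that double mutant in the coexpression experiment as planned.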